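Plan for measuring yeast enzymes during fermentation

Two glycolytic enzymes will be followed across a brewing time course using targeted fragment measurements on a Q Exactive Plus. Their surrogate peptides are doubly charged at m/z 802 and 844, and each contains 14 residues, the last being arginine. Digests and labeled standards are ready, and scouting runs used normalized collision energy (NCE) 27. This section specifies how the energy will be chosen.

Hastily applying the low energies that suit short peptides could leave these precursors largely unfragmented. Direct settings of 10-12 benefit easily cleaved, doubly charged, arginine-terminated peptides of about seven to nine residues near m/z 400-460. Both of our surrogates are considerably larger, so the conventional procedure stands. We will measure each standard from NCE 21 to 33 in increments of 2, widening the window if necessary, and select the largest interference-free fragment area. The default will be replaced only where triplicate injections show a reproducible advantage.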